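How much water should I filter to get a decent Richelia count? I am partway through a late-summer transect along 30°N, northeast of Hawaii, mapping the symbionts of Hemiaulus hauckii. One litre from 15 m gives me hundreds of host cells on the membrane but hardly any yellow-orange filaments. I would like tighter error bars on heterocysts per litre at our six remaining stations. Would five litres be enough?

A filter can make H. hauckii look empty when nearly all its cells contain Richelia. In those waters the symbiont may emit only red, matching the chloroplasts, while the membrane interferes with seeing it. Five litres would have the same blind spot.

Keep your one-litre samples for counting hosts, and add a gentle net haul per station. Examine it alive, in seawater on a glass slide. Choose cells from lots of chains and count them before pressing the coverslip just enough to break them. Tease out the contents and check that your emission filter transmits red. Any trichome with a terminal heterocyst counts, red or orange. Note its colour and the heterocysts in each host. Call a cell empty only once its contents are spread, and keep unreadable ones out of the denominator.

Then calculate hosts per litre × fraction positive × mean heterocysts per positive host. Base your error bars on variation among chains and hauls, and state that you assume the haul represents 15 m. Treat your earlier near-zeros as unresolved, because the ratios need measuring locally.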